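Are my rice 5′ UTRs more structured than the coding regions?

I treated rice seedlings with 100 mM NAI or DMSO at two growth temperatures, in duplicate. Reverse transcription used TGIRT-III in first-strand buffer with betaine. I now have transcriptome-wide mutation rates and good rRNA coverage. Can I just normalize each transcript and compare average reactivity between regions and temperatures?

Split your data by base before normalizing, and provisionally expect adenine to show the smallest increase. Experience with other SHAPE protocols suggests that A should be near the top, but NAI with TGIRT-III can put it last. One scale per transcript would then make whichever region contains more A look more structured.

Start by keeping positions covered by at least 1,000 reads in both the NAI and DMSO libraries. For each, calculate increase = NAI mutation rate − DMSO mutation rate.

Plot cumulative distributions of the treated and control rates for each base at each temperature. Then calculate mean increase at A ÷ mean increase at C, G and U. A ratio below one in both duplicates indicates a deficit. Don't expect any particular order among the other three.

To see whether pairing explains the gap, compare the bases at positions that are accessible and unpaired in the known rRNA structure. If A lags there too, the assay is the likely reason.

Now ask whether unpaired rRNA adenines still score above paired ones. If so, consider a separate normalization for each base. If not, remove adenine's folding constraints, because you would only be scaling up noise. Keep the change only if agreement with the known structure improves.

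For your actual question, compare 50-nucleotide windows in UTRs and coding regions, and then do it again with adenines excluded. Averaging cannot cancel a difference in composition, so distrust a contrast that disappears without A. For temperature effects, calculate log2 reactivity ratios at matched positions and smooth them over 10 nucleotides.

The expectation rests on a single protocol, albeit one like yours. There is no established size for the deficit, and these corrections have not been validated. Your mutation rates also cannot tell you whether adenine is modified less or its adducts are read inefficiently.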